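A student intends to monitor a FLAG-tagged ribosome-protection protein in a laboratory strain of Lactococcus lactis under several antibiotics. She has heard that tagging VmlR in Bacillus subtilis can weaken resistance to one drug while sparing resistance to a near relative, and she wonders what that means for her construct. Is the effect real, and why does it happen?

1. Can a tag really act so selectively, and why?

Yes. C-terminal His6 on VmlR preserves tiamulin resistance but reduces retapamulin resistance roughly eightfold. Perhaps the tag hampers ribosome contact, or perhaps cells contain less protein. What makes the two drugs differ remains a puzzle.

2. How can she tell whether her construct is affected?

With a different protein, tag and host, she should be ready for uneven losses and measure their size herself. She needs replicated twofold series of every planned antibiotic, bracketing the minimum inhibitory concentrations of parent, tagged and knockout strains. The parent-to-tagged ratio gives the loss, and the tagged-to-knockout ratio gives the surviving protection.

3. Must she discard a partly resistant strain?

No, but resistance alone cannot show that its induction is native. She should compare its transcript response with the parent's at several subinhibitory doses. Disagreement, negligible protection or a need for full activity justifies attempting another tag. Otherwise, she should try the strain she has, basing doses and mutant comparisons on that strain.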